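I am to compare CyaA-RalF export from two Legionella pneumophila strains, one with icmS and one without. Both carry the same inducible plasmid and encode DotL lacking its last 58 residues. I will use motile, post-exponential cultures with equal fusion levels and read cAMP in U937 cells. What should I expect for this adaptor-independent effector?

Removing one component can take away something else that an assay relies on, inflating the apparent effect. Irradiation meant only to replace marrow can, in mice lacking the enzyme iNOS, also stop lymph nodes trapping lymphocytes.

Ordinarily I would expect such trouble here. ΔicmS cells degrade the coupling protein DotL as growth ends, dragging down even RalF export, which is why one induces early and harvests in late exponential phase.

But that requires a DotL that becomes unstable without IcmS, and the version missing 58 C-terminal residues stays stable. It cannot bind the adaptors, which RalF doesn't need anyway. I expect similar export from both strains, and I'll use the motile cultures as planned.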